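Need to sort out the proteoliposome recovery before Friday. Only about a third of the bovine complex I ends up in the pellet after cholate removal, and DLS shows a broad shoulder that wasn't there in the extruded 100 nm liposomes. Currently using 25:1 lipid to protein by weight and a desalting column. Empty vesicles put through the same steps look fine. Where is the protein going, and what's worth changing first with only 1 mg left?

My best bet is that complex I aggregates during rapid cholate removal, giving the shoulder, and much sticks in the column. Alternatively, light proteoliposomes are staying in the supernatant.

First, compare total NADH:ferricyanide activity in any saved input, eluate, supernatant and pellet, which takes only micrograms. If the loss is in the supernatant, spin at about 150,000 g for an hour without glycerol or sucrose.

If it's on the column, try 50:1 lipid to protein, clarify the enzyme beforehand, and incubate with lipid and cholate for 15 minutes on ice before desalting. Run 100 µg beside a 100 µg control at 25:1, keeping the column loading volumes correct.

If that fails, remove detergent gradually with Bio-Beads at 4 °C. Check rotenone-sensitive activity before scaling up, because aggregates pellet too.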